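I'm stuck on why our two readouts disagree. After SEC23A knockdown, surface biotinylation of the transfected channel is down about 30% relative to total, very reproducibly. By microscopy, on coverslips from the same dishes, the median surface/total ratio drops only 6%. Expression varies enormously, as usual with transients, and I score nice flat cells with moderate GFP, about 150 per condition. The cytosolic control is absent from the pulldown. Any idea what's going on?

Most likely the assays sample different cells. The blot is dominated by the brightest cells, which you skip. SEC23B probably handles moderate cargo loads alone, so losing SEC23A shows mainly in high expressers.

1. Test this by imaging random fields, including bright, viable cells, without saturation. Compare low, medium and high GFP bins separately, with identical boundaries across conditions and at least 50 cells each. The defect should grow with brightness. Then compare summed surface over summed total across all cells. A drop approaching 30% would reconcile the results.
2. If it stays near 6%, background may be compressing the imaging ratio. Subtract the signal from untransfected cells and check that surface antibody isn't limiting.
3. Otherwise, check blot linearity and bead capacity with a dilution series. Your clean cytosolic control already argues against leaky labelling.

If only bright cells respond, report each bin and call the effect load dependent, since it may not hold at endogenous levels. Less DNA or weaker induction in an inducible line should shrink it.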